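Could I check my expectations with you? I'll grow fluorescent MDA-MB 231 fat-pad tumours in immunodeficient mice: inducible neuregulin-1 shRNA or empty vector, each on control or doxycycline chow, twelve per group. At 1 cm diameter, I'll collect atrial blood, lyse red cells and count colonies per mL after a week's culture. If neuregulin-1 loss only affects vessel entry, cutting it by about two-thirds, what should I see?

I'm treating the colony count as a snapshot of viable tumour cells in blood, which depends on their entry rate, their time in circulation and their ability to grow in the dish. If neuregulin-1 affects only entry, the last two stay constant and counts should fall in proportion. Sampling at the same tumour diameter also keeps the source roughly equal.

I wonder whether doxycycline itself could lower the count, since it can inhibit matrix metalloproteinases and mitochondrial translation. It would have to suppress entry severely to obscure a threefold effect, which seems unlikely at usual chow doses. The empty-vector pair measures any such contribution anyway.

I also wonder about the knockdown fading during a week of culture without doxycycline. That does no harm, because the number of founding cells was fixed when the blood was drawn. Losses during red-cell lysis and plating should likewise affect all groups similarly and preserve the ratio.

So I expect the shRNA mice on doxycycline to give about one-third as many fluorescent colonies per mL as the other three groups, which should resemble one another. For illustration, if those gave 30 per mL, the knockdown group would give about 10. Tumours should reach 1 cm at similar times. Individual mice will scatter and overlap, so the clearest comparison is the ratio of doxycycline to control chow within each line, which should be about 0.33 for the shRNA and about 1 for empty vector.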